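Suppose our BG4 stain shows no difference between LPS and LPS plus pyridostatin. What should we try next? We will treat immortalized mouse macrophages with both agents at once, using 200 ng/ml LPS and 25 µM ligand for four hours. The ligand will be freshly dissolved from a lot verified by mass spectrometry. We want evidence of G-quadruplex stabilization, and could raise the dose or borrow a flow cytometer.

Degraded compound would be the natural suspect, but a fresh solution of verified material makes that unlikely.

Notice that both fallback options still test the drug against a stimulated background. If a background treatment helps remove the thing being counted, a different detector won't bring it back. With LPS present, trapped quadruplexes may stall the transcription that lets more of them form, although this remains a hypothesis. You could collect two negative assays and feel certain that an active drug does nothing.

Simultaneous or earlier LPS can abolish the BG4 gain in these macrophages, even while co-treatment suppresses cytokines. Expect the same loss by flow, and expect toxicity above 25 µM with LPS present.

Instead, drop the LPS. Compare 25 µM pyridostatin with vehicle for four hours, looking for higher mean nuclear intensity in each of three independent experiments. If you also need raised signal in activated cells, give ligand or vehicle four hours before LPS, and measure cytokines on that schedule too.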